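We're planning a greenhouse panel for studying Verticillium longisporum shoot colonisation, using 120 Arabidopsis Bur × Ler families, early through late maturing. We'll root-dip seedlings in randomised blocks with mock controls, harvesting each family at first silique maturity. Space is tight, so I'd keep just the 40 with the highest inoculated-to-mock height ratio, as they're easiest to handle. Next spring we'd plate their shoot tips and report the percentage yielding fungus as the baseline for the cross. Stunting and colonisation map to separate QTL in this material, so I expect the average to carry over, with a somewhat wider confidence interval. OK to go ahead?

A seedling comes out of the root dip, is replanted, and starts developing while the fungus enters its roots and moves up the xylem. An early family may bolt and set siliques weeks before a late one. Its final height depends on how much stem it made before disease took hold, and whether its tip yields fungus depends on how far the infection travelled before harvest. Both measurements therefore run on the plant's developmental clock.

What happens when that family meets the cutoff? It stays only if it was among the least stunted third. If early families escape stunting by elongating quickly, or late ones by outgrowing the damage, the retained set shifts in maturity. Because flowering can affect fungal spread into the shoot, colonisation could shift with it.

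Do separate QTL rule this out? They suggest that the main detected loci differ, but distinct loci can be linked, and undetected loci or developmental timing can influence both traits. I cannot tell the direction or size of any resulting bias, and it might be small. Your estimate nevertheless depends on its being negligible, which the mapping does not establish.

Would the rest of the design protect you? Randomised blocks deal with bench position, and mock controls account for inherent height differences. Harvesting at first silique maturity equalises stage, although time since inoculation still varies. None of these restores the families you discarded. A wider confidence interval would not help either, since it could simply be centred on the wrong mean. The percentage would describe families that resist stunting, and the plates alone could not reveal how well it represented the cross.

Keeping 40 is reasonable, but I would not choose them by height ratio. Divide all 120 into early, middle and late maturity groups and draw one third of each at random, keeping the awkward, stunted families whenever they come up. That fits the same space and gives you a defensible baseline next spring.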